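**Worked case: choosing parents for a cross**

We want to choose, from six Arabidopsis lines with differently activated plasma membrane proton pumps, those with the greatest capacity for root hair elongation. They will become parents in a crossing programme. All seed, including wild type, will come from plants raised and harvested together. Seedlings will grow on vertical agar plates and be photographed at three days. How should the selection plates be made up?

Differences in seed age would ordinarily be the first concern, but the common harvest removes them. Notice instead that the candidates release a product at different rates, and each must then live in what it has released. Without exchange, the strongest producer alters its environment most, so identical starting conditions soon cease to be identical. The bacterium Haemophilus influenzae, for example, sours its broth overnight and yields more live cells from an alkaline start, probably because the extra base absorbs its waste.

For broth, read agar. Activated pumps lower the pH around the root, and external acidity is known to curtail hair growth. A selection on routine plates could therefore discard the very lines that we want.

The customary 0.5 g/L MES cannot prevent this self-inflicted shortening, while 10 mM can turn an apparent deficit into an advantage over wild type. Per litre, dissolve 2.165 g MS salts, 10 g sucrose and 1.95 g anhydrous MES, adjust to pH 5.7 with KOH, add 8 g agar and autoclave. Pour a matching set with 0.5 g/L MES, and grow all six lines and wild type on both. Choose parents from the strongly buffered ranking, using the standard set to see which lines are held back by their own acid.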